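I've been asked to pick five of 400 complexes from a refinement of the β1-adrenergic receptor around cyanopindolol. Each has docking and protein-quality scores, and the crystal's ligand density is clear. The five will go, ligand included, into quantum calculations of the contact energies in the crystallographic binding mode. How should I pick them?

My instinct is to filter on pose, though a rigid filter can lose good cases that lack its marker, much as relying on visible fluorescence misses silenced neurons that express their reporter weakly. In virtual screening that loss is real: a flipped ligand can leave the best pocket, probably because it suits other compounds. There I would benchmark models with varied interaction fingerprints.

But that requires a model that can serve the purpose while failing the filter. Here the crystallographic binding mode is itself the thing being calculated. A flipped complex would give energies for different contacts, so it cannot be a wrongly rejected candidate.

I'll keep complexes within about 1 Å ligand RMSD that retain the observed contacts, and send the five with the best scores.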